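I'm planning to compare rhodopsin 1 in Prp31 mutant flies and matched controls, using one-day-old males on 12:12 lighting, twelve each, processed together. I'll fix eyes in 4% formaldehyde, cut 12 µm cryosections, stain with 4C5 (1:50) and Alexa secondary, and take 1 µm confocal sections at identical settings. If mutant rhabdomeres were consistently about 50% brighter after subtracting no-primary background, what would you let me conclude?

The first alternative I'd weigh is antibody access. Rhabdomeres are tightly packed membrane, and Rh1 staining can favour their edges or form crescents, so looser mutant microvilli could look brighter without containing more protein. Your no-primary subtraction wouldn't correct that. However, it would take a consistent structural difference large enough to increase labelling by half across twelve flies. Cryosectioning opens the tissue directly to antibody, and at one day old under ordinary lighting there has been little opportunity for degeneration. Variation from section to section should mostly add scatter. A large access effect would probably also change the pattern, with rims in controls and filled profiles in mutants, which you can look for in the same images.

Light history is the other consideration, since illumination affects Rh1 trafficking and staining pattern. To explain your result, it would have to differ systematically between genotypes. With matched controls of the same age and eye colour, on the same cycle and processed together, there is little reason to expect that. A different response of the mutant to the same light would be part of its phenotype.

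I'd let you conclude that young Prp31 mutants have about 50% more Rh1 immunofluorescence in their R1–R6 rhabdomeres, most likely because more Rh1 has accumulated there. Keep the 50% attached to the signal, since antibody staining needn't scale exactly with protein. The images alone don't establish more Rh1 per whole eye, whether synthesis, delivery or turnover has changed, or whether the excess causes degeneration. A head Western would address total amount if you want to extend the claim, but your design supports the rhabdomere comparison as it stands.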